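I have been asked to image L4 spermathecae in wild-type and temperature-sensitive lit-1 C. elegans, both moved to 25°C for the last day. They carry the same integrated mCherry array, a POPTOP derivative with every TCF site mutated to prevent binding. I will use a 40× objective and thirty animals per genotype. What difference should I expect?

A multicopy reporter in an export mutant gives me pause. When a transcription factor accumulates in nuclei, an array that binds it may fire harder even though signaling has weakened. That may be why ordinary POPTOP can rise two- to threefold in this tissue without the activator LIT-1. Not every lab finds this, so users of the intact reporter should check it, and classify genes by POP-1 localization and fate.

But that route requires POP-1 to bind the array, and these sites are disabled. Extra nuclear POP-1 has no way to act through them, any more than normal signaling does. This is simply a negative control, and the usual prediction stands. I expect little fluorescence in either genotype, with no POP-1-driven difference, and will image both at the same settings.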